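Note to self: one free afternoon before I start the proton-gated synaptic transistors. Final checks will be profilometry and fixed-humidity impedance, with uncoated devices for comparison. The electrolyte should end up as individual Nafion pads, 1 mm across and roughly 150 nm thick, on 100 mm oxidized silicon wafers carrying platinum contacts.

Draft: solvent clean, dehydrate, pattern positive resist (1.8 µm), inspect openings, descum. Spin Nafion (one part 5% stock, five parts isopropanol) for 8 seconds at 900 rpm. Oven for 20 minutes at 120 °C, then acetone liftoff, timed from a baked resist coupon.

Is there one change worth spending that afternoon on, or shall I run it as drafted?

The Nafion starts in a stock that usually contains water and alcohol, and after dilution it is under 1% polymer in a liquid that is mostly isopropanol. That liquid lands on the resist as well as in the openings. Ordinary soft-baked positive resist is attacked by isopropanol, and eight seconds at 900 rpm will probably leave the wafer wet, so the attack can continue into the oven. The openings inspected earlier may lose their edges, while dissolved resist mixes into the Nafion that is meant to become the pads.

Baking would then trap that mixture in place. Acetone might extract the resist and leave porous pads, remove the pads altogether, or leave residue that alters proton transport. The 120 °C bake can also slow stripping, but the coupon already addresses that. What the coupon cannot show is intermixing, since it never meets the dispersion. Nor does the generous ratio of resist height to film thickness help if the resist wall dissolves. Profilometry could read a plausible 150 nm on a contaminated pad, and impedance against uncoated devices would show added conduction without establishing that the material is clean Nafion.

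A harder resist bake would improve alcohol resistance at the cost of rounded walls and harder liftoff. A water-based dispersion would spare the resist but bring a new wetting problem. Pads 1 mm across are large enough to define with a physical mask, however, and the descum step suggests that an oxygen plasma is already available.

Spend the afternoon replacing liftoff with a masked etch. Spin Nafion directly onto the clean wafer with its contacts, bake as planned, cover the pad sites with 1 mm discs punched from clean polymer sheet, and remove the exposed film in a low-power oxygen plasma. The oxide and platinum should tolerate a short etch, and slight damage at the pad edges matters little at this size. Set the time on one Nafion-coated scrap, extending it until a scratch shows no step in the profilometer, then use that time for the wafers.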